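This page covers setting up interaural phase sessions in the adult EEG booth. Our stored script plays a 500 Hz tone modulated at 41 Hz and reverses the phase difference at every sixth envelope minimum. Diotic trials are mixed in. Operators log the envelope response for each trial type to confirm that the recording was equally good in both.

1. Select 82 Hz modulation and reverse at every twelfth minimum. This keeps the reversal rate while moving the envelope response to where reversal harmonics are faint.
2. In sessions run at 41 Hz, expect somewhat higher amplitudes with reversals. The sixth harmonic shares that bin and may add to it, so the suppression seen after single phase changes is a poor guide.
3. Before blaming electrodes for a mismatch, examine the harmonics on either side. Peaks similar in size to the mismatch suggest overlap, although that cause remains unconfirmed and other montages may behave differently.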